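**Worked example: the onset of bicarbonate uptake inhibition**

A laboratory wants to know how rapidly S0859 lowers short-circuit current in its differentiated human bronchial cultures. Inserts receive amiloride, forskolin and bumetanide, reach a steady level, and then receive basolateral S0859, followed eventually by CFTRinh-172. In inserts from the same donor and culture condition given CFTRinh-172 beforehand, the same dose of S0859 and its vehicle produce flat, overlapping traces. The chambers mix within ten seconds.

Short-circuit current sums every electrogenic pathway, so a decay can be read directly only when no opposing response overlaps it. In bronchial cultures, S0859 can evoke such a response, a passing rise tentatively attributed to calcium-activated chloride channels. When present, it remains visible after CFTR is inhibited and must be excluded, suppressed or subtracted before fitting.

In this example, the inserts pretreated with CFTRinh-172 respond no differently to S0859 than to vehicle. There is no rise to correct, and the standard analysis applies.

Take the record from ten seconds after addition through the final plateau, stopping before CFTRinh-172. Fit I(t) = I∞ + A·exp(−t/τ) by nonlinear least squares, where I∞ is the plateau and A is the amplitude of the decline. Check that the residuals show no trend and that a somewhat later start gives a similar τ. Use the current after CFTRinh-172 as the zero when expressing the fall as a fraction of CFTR current. Describe τ as apparent, because it includes the time the drug takes to reach its target.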